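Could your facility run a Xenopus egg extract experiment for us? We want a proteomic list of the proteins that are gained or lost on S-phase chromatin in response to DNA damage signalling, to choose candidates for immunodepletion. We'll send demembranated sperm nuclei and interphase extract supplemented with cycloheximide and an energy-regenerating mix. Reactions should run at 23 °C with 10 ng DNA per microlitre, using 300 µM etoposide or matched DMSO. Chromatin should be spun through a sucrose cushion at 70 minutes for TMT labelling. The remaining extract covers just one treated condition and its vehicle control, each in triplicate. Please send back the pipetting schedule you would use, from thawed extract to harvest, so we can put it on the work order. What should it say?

With only one comparison available, I need both arms to contain S-phase nuclei. Sperm chromatin must first decondense, license origins and acquire an envelope, which should take roughly 30 minutes at 23 °C. Ten nanograms per microlitre is about 3,000 nuclei per microlitre, within the extract's usual capacity, and cycloheximide should prevent mitosis, so neither density nor cycling worries me.

Much less etoposide might barely signal, while much more could precipitate. At 300 µM I expect strong signalling, but also substantial interference with topoisomerase II, which helps remodel sperm chromatin. That makes the unstated addition time important.

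Added at zero, the drug could impair nuclear assembly and suppress origin firing, though results on this differ between labs. Since import and replication support the damage response, longer exposure could actually give less signalling, and a list dominated by proteins that never loaded. Added at 60 minutes, it might meet few remaining forks and have little time to act. Around 40 minutes, it should meet assembled, replicating nuclei and still have half an hour. Trapped topoisomerase will appear regardless, but is easily recognised.

The order should therefore say to thaw and pool the supplemented extract on ice, add sperm to 10 ng DNA per microlitre, mix gently and transfer to 23 °C at time zero. At 38 minutes, divide it into six equal reactions using wide-bore tips. At 40 minutes, add 0.6 µl of 50 mM etoposide per 100 µl to three, and equal DMSO to the others. At 70 minutes, dilute tenfold in cold isolation buffer containing Triton, spin through sucrose at 4 °C, wash the interface and freeze the pellets for TMT.

I would commit to that schedule with one check, inspecting a stained drop at 35 minutes for round, enclosed nuclei and delaying both addition and harvest equally if assembly lags. I am confident that delayed addition gives the more interpretable list, though less certain that 40 minutes is optimal.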